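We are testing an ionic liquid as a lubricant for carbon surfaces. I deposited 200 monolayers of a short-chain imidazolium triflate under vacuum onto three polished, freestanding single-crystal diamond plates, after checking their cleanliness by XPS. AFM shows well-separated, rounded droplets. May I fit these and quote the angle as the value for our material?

Fit a spherical cap to each isolated droplet and take θ = 2 arctan(height/base radius). Your plates can be treated as diamond throughout the analysis. An earlier XPS check can mislead when the carbon is a thin evaporated layer, which an ionic liquid may lift off its support, leaving droplets on another material. A freestanding crystal has no such layer or support, so that concern does not apply. Average the angles for each plate, and quote the overall mean and plate-to-plate spread with the dose and surface preparation.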